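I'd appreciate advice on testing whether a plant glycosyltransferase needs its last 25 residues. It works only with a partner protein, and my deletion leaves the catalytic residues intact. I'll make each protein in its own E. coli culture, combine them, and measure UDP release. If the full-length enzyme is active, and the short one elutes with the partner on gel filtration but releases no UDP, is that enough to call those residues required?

First co-express the short enzyme with its partner and purify them together. Co-elution shows only association, and full-length activity doesn't validate mixing for a deletion. In a different system, tailless ExoS catalytic domain binds 14-3-3β but is inactive on mixing, while the co-expressed pair works.

Check yours by comparing both preparations, keeping strain, induction, enzyme concentration and partner excess equal. Add a co-expressed catalytically dead mutant to detect contaminating activity. Should your truncation work only after co-expression, conclude that it can catalyse the reaction without those residues.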